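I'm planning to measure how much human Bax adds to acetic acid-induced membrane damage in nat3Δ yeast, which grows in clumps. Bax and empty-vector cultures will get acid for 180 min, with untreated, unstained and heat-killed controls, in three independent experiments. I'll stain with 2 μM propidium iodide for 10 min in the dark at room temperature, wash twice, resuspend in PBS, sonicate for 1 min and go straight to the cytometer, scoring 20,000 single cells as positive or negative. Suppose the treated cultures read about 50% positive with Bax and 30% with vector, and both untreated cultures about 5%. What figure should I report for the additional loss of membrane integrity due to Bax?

The direct reading is 50% minus 30%, or 20 percentage points of additional membrane damage with Bax. Subtracting the untreated backgrounds gives the same result, since acid adds 45 points with Bax and 25 with vector.

The step that could undermine this is washing after staining. Propidium iodide binds reversibly, so some will leave damaged cells once free dye is removed. If enough left to carry those cells below the gate, you would undercount positives in both cultures and probably shrink the gap.

That would take a very large loss of signal, though. Permeable yeast hold plenty of dye on their DNA and abundant RNA, and are typically some ten to a hundred times brighter than intact cells. Two washes and a minute of sonication, followed by immediate acquisition, should leave them well within the positive region. You are scoring each cell as positive or negative, so even a halving of brightness would move few across a gate placed between the populations. Both cultures receive the same handling, and your heat-killed control, taken through the same washes, will show that the stain is retained. The washes are therefore no reason to adjust the figure or change the protocol.

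Report that **Bax increased acetic acid-induced loss of membrane integrity by about 20 percentage points** in nat3Δ cells at 180 min, from about 30% to 50% PI-positive, with both untreated cultures at about 5%. Calculate the background-corrected difference within each experiment, then give the mean of those three differences with its standard deviation or confidence interval, treating the experiments as your replicates. Use the words "percentage points", because "20% more" could be read as a relative increase, and in relative terms the Bax cultures have about 1.7 times as many positive cells.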